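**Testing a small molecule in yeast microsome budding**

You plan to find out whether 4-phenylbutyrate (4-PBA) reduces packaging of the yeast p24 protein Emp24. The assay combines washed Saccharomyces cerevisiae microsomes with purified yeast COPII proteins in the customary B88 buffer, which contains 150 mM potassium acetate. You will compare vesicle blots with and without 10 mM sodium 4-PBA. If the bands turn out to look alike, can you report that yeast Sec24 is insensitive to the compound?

A quick verdict of "insensitive" would treat the buffer as a bystander when that has not been shown. In human Sec24a crystals grown in 500 mM acetate, acetate sits on the B-site arginines that recognize p24 signals and 4-PBA. B88 contains fifteen times more acetate than your drug dose. This could weaken capture and hide inhibition, or the binding could be too feeble to matter. The structural evidence is human, but it gives no reason to exempt yeast.

**Move the assay into chloride.** This works for Sec24d budding from CHO cells, though its gains and costs relative to acetate are unmeasured.

1. Prepare microsomes as usual, then do the final wash and reaction in 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2. Do not assume glutamate would serve, since it is another carboxylate.
2. Keep coat stocks in 500 mM NaCl so that they add no acetate.
3. Compare 10 mM sodium 4-PBA with 10 mM NaCl. Include no-coat tubes to confirm that your yeast membranes give coat-dependent budding in this buffer.
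4. Divide Emp24 by a cargo that yeast Sec24 packages independently of its B site. Syntaxin 5 serves with Sec24d, but choose a reference appropriate to your own coat.

**If you need to keep B88,** split three microsome batches between it and a matched version with chloride replacing acetate. Run drug, NaCl and no-coat conditions in each, and compare the normalized packaging.

- If the baselines match and inhibition is clear and similar, keep B88 for this assay.
- If neither buffer shows inhibition, troubleshoot the drug stock, coat activity and detection before interpreting the result.
- If B88 lowers the baseline or the inhibition, the cause could be either competition or a general anion effect. In both cases, make your measurement in chloride.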